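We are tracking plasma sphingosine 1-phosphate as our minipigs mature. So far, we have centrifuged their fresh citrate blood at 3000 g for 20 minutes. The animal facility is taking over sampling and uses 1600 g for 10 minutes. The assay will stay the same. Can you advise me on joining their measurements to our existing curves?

First, divide fresh blood from several pigs between both procedures and measure platelets and S1P. Multiply your earlier means by exp(mean(ln(facility/original))).

Don't assume gentler means higher. In human citrate plasma, long, hard spins like yours can nudge S1P upward, perhaps by compressing red cells. Expect somewhat lower facility values only after counts show that platelets are cleared, since clearance differs between sites for unexplained reasons. If many remain, add a plasma re-spin and repeat the pairing.

Evidence across labs is mixed, so let your pig samples settle the direction.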